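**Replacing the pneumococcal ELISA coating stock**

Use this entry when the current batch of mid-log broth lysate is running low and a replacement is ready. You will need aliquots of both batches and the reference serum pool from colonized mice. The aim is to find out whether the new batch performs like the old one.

1. Use just the two broth lysates. Biofilm lysate from a strong biofilm former is needed when assessing carriage responses, which broth lysate understates in mice. Here the pool serves only to check batch consistency.
2. Coat both batches at 2 µg/mL in separate wells of one plate, so that plate variation cannot mimic a batch difference.
3. Run identical dilutions of the pool on each, so that only the lysate varies.
4. Compare the curves, since agreement is the goal. Release the new batch if it meets the lab's usual criteria.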